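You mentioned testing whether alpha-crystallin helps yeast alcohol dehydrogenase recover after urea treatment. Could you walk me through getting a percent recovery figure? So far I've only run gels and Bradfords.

Percent recovery is the activity of your refolded enzyme divided by that of the same amount of untreated enzyme, times 100. You measure activity by following NADH formation at 340 nm as the enzyme oxidises ethanol. It's like reading a Bradford, except that you record how quickly absorbance rises.

Practise with native enzyme first. In a UV-compatible cuvette, prepare 1 mL of 50 mM pyrophosphate or Tris at pH 8.8, containing 2 mM NAD+ and 300 mM ethanol. Add about 0.1 µg of enzyme, mix, and read every five seconds for a minute. Adjust the amount until you get a straight line rising about 0.1 to 0.2 per minute. That slope is your activity.

As a starting condition, unfold the enzyme at 1 mg/mL in fresh 8 M urea with 1 mM DTT for an hour at room temperature, and check that activity has gone. Dilute it 100-fold, mixing quickly, into 50 mM phosphate at pH 7.5, with or without 0.05 mg/mL alpha-crystallin already present. Avoid EDTA, because the enzyme needs zinc. Prepare three tubes of each, plus native controls with identical final enzyme, urea and DTT concentrations. Assay 10 µL from each at 10, 30, 60 and 120 minutes.

Subtract the slope of a blank without enzyme from every rate, then divide by the native rate at that time. For example, corrected slopes of 0.03 for refolded enzyme and 0.15 for native enzyme give 20% recovery. Also run native enzyme with crystallin, as the reference for your crystallin samples, and refolding with BSA to see whether any protein helps.

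If recovery is barely measurable, assay a larger aliquot, shorten the urea treatment or try a few micromolar zinc during refolding. Alpha-crystallin mainly holds unfolded proteins and prevents aggregation, so unchanged or even lower recovery can be a real result.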